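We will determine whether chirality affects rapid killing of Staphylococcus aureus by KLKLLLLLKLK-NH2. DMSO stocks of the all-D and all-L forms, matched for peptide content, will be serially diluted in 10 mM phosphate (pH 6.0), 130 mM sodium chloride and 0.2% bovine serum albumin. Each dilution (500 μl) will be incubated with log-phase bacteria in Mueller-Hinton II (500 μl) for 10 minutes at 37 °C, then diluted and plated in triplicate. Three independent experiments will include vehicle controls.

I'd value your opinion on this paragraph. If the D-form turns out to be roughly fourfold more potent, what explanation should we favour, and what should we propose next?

The bacteria are not the only chiral material in the tube. Albumin and the peptides in Mueller-Hinton broth could, in principle, bind one enantiomer more than the other. Albumin ends up at 0.1%, or roughly 15 μM, so some binding of a peptide active at low micromolar concentrations is plausible.

To explain a fourfold difference, however, the medium would have to hold at least three quarters of the L-form while leaving four times as much D-form free. That requires strong stereoselectivity. Association of a simple lysine and leucine sequence with albumin should depend mainly on charge and hydrophobicity, which the two forms share, and the broth's hydrolysed protein is unlikely to provide selective binding sites. The medium should therefore affect both similarly, and I would keep the design. Matched peptide content, vehicle controls and independent experiments make it a sound comparison, although the paragraph should state the final concentration range and the endpoint, such as the concentration giving 99% killing.

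I would read a reproducible fourfold difference as a real advantage of the D-form and favour, as a working hypothesis, a stereoselective interaction with the cell envelope. Mirror-image peptides usually disrupt lipid bilayers about equally well, whereas peptidoglycan and teichoic acids present chiral surfaces that could alter how much peptide reaches the membrane. Protease resistance is the familiar explanation for better D-peptide activity, but it is more persuasive for overnight growth assays than for a ten-minute exposure.

Next, propose measuring the binding of both forms, at equal concentrations, to purified S. aureus peptidoglycan and lipoteichoic acid. Pair this with dye leakage from liposomes that mimic the staphylococcal membrane. Equal leakage together with unequal binding to an envelope component would identify that component as the leading candidate for the difference in killing.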